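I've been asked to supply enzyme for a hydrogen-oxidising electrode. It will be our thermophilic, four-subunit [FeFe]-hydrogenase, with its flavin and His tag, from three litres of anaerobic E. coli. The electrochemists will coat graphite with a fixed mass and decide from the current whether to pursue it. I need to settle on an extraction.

So I'm delivering by weight something that will be judged by performance. A complex protein can lose its function during isolation and weigh practically the same, which means that yield won't warn me.

If I reached for B-PER, I could hand over purified but nearly dead hydrogenase, and a feeble current would get a useful catalyst dropped. I can't say whether detergent, oxidation or cofactor loss does the harm, so I should follow the whole procedure that preserves activity.

That means sonication with 1 mM DTT and 2 mM FMN, in 30 mL of nitrogen-saturated buffer under argon, which is adequate protection from air. I'll pulse at about 20% amplitude, 5 seconds on and 5 off, below 10 °C, until no more protein is released. Before anything goes on graphite, I'll check hydrogen-dependent benzyl viologen reduction per milligram in extract and eluate, against a nitrogen control.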